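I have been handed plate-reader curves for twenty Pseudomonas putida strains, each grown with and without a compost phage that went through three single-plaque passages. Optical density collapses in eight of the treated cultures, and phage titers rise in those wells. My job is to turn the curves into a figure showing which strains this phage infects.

A well clears whichever phage is responsible, and three passages can leave two unrelated ones together. For now, my figure describes the lysate. I'll assemble its DNA de novo, examine all well-covered contigs, and look for distinct particle sizes by electron microscopy. Should two types emerge with clearly different tails, I can tentatively pair them with genomes, since the tail length ratio should approximate the tape measure gene length ratio. Then I'll plate each cleared well on its own strain and identify plaques by genome-specific PCR, alongside uninfected controls.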